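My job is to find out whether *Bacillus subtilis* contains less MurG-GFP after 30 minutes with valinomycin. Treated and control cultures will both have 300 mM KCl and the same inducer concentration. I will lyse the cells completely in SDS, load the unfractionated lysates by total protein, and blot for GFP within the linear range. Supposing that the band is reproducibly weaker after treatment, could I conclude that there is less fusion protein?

A falling signal makes me ask whether the protein has gone or merely moved. Rearrangement can mimic loss whenever a measurement samples only some locations.

It may well happen in these cells. Valinomycin gathers fluid membrane domains, probably through MreB, leaving MurG in large foci beside surviving small ones. Lipid II binders also make large foci, so in micrographs I would need to ask whether small foci persisted, vanished or gave way to cytosolic signal.

But my lanes will contain the entire lysate. A molecule from a large focus contributes to the band just as one from a small focus does, so clustering cannot change this answer. A weaker band would mean less full-length fusion per unit of total protein. I will run the blot as planned and read it that way.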